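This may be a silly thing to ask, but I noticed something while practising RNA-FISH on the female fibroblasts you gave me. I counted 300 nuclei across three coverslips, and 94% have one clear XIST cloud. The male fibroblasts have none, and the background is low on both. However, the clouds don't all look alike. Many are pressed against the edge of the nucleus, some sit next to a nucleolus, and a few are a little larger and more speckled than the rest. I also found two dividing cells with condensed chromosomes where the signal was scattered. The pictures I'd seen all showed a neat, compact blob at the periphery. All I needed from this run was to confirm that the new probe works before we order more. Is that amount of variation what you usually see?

Yes, that variation is normal, and your probe works. A single cloud in 94% of female nuclei, none in the male cells and low background on both is a very good result, so go ahead and order more.

The inactive X commonly sits either at the nuclear edge or beside a nucleolus, so both positions are expected. Each cloud is made of many small XIST foci, and how large or speckled it looks depends on cell cycle stage, how flat the nucleus is and where you focus. XIST also comes away from the chromosome during mitosis in human cells, which explains the scattered signal in your two dividing cells. That was well spotted. Published pictures tend to show the tidiest examples, so they make the clouds seem more uniform than they are.

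There's no need to repeat the run. Write down the probe lot, concentration, hybridisation conditions and exposure settings, and save a few images covering the range you saw as a scoring guide. In future counts, score interphase nuclei only, and treat any single, clearly localised cloud as positive wherever it sits. If you have spare fibroblasts, freeze a few vials of each line, since they'll make good controls for the new batch of probe and your real experiments.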